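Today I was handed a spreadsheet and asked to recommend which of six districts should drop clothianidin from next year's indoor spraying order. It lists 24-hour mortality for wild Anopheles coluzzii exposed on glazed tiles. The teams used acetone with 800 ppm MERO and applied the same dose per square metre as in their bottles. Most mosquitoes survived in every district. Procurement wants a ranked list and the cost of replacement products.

Before pricing replacements, I need to know whether these tiles can kill susceptible mosquitoes. Equal dose per area is reasonable for insecticides in plain acetone, but MERO-dependent ones can be around 10–200 times less potent on tiles. I would expect widespread survival here even without resistance, so I cannot rank districts from this sheet.

Nor can I apply a correction factor. The size of the gap is thinly documented, and for clothianidin it changes steeply with MERO concentration.

I will request a susceptible colony run on the existing recipe, with standard bottles alongside. Survival confined to the tiles would point to the assay.

To make tiles usable, I will first settle MERO, trying 2000 ppm with adjuvant-only controls. That alone is unlikely to rescue the bottle dose. Next comes a fivefold colony series spanning 500 to about 0.006 mg/m², refined around the transition and repeated on independent coatings. Twice the concentration killing 99.9% becomes our provisional screening dose.

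I will tell procurement that dropping clothianidin must await standard bottle results from each district, with susceptible controls.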